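Compression testing is meant to reveal the strength of a gel's protein network. But legume suspensions thickened with calcium hold bubbles, which swell during heat setting. Such gels can test soft, probably because they contain holes, and the network gets the blame.

Psychologists measure exploration by counting choices of the less valuable of two options. After rewards reverse, that option is usually the former favourite, so people with stubborn habits score highly without being any more adventurous.

Both numbers can move while the named property stays put.

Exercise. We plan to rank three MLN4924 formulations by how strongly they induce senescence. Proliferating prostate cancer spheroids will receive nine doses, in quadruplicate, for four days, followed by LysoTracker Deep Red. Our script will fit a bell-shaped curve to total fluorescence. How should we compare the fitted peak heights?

Solution. A total depends on how much material is present, so it can shift without any change in the material's state. Senescence stands where network strength and exploration stood, and tissue quantity intrudes as holes and habit did. The formulation that curbs growth least could therefore rank first.

There will be no meaningful peaks to compare. Deep Red stains the living outer layers, and arrest adds so little brightness that the total falls with viability. Fit a descending sigmoid to vehicle-normalised totals, allowing two steps if arrest and killing separate. Check that the midpoints match same-well ATP within about twofold, and rank the formulations by their potency in reducing viable tissue.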